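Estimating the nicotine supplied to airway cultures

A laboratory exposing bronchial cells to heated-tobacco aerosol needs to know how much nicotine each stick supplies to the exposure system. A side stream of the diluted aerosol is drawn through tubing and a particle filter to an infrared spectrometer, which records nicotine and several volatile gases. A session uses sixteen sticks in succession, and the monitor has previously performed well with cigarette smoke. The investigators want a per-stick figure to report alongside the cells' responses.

Most people would let the readings settle and average the later sticks. However, condensate collecting in the monitoring branch can absorb nicotine and release it gradually. Peaks then become smaller and later although the source is unchanged, and the settled value understates the supply. Cigarette smoke may give no warning of this. The trustworthy readings are the earliest on a clean path, while nicotine still arrives with the volatile gases.

Begin with short, clean tubing and an unused filter. Monitor sample flow and dilute sufficiently to limit filter loading, remembering that the nicotine tail becomes hard to measure near the quantification limit of roughly 1 ppm.

Next, establish how many sticks the path tolerates. Evidence for the drift is limited and qualitative, so each apparatus needs a pilot of at least ten sticks. Calculate each yield as

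Y = Q × ∫(C − background) dt,

where C is the diluted mass concentration and Q is the total diluted flow, rather than the side-stream flow, both at the same temperature and pressure. Integrate the entire tail. Estimates from peak concentration are only upper limits.

Plot yield and lag, the nicotine peak time minus the acetaldehyde peak time, in stick order. Accept the unbroken series before either deteriorates, provisionally three or four sticks. One plausible but unvalidated boundary is a lag increase exceeding one measurement interval, or a yield loss exceeding two standard deviations of replicate first sticks. Stable timing and recovery make this restriction unnecessary.

Repeat short runs with cleaning in between, average each, and report the mean, between-run spread and boundary used. Verify that cleaning restores the original peaks, and test for carryover with air-only puffs. Cross-check by pad collection and chromatography, since a clean filter can still capture droplet-borne nicotine. A heated gas cell does not protect the tubing upstream, and any benefit from heating the whole path must be verified.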